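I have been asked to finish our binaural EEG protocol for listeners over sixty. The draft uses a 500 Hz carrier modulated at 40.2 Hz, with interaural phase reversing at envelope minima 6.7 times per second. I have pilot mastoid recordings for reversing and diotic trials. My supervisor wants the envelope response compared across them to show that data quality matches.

These recordings arise as the sum of activity following the envelope and activity following each reversal. The latter is not sinusoidal, so it has harmonics, and six times 6.7 is exactly 40.2. Longer epochs will not help me separate the two.

A small harmonic of amplitude H and relative phase φ shifts my reading by about H cos φ. I would have predicted a drop, since isolated phase changes can suppress this response, but with regular reversals I should expect a modest rise, even in equally clean recordings.

My main change will be to modulate at 80.4 Hz, where the harmonics should have faded. I will also interleave diotic trials with equally large jumps in both ears to match monaural disruption.

For the pilots, I will average complex spectra over epochs holding whole switching cycles, then inspect 33.5 and 46.9 Hz. Reversal peaks about as large as the difference between conditions would make overlap plausible, though not proven. In that case, I will take envelope strength from diotic trials and assess quality using nonharmonic bins and rejection rates.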